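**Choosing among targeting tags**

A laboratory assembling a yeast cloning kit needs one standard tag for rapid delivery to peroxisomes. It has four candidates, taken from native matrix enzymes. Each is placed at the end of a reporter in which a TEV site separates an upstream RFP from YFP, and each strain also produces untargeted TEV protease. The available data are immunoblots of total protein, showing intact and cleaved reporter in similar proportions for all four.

Such blots leave the ranking open. A band records that a molecule was cut, but says nothing about where. Since peroxisomes admit assembled protein complexes, reporter-bound protease is thought to enter and continue working, erasing differences between tags.

The informative quantity is the distribution of RFP. Severed before import, it remains cytosolic, whereas severed afterwards, it is already enclosed.

Keep reporter expression uniform and titrate protease over two orders of magnitude, also including none. By confocal microscopy, verify that YFP is consistently punctate and that RFP is punctate when protease is absent. Compare all candidates at a single level that leaves both RFP pools quantifiable. Measure mean RFP within YFP-defined peroxisomes and in the cytosol, subtract background, and call their ratio B. The fraction imported before cleavage is

f = Bv/(Bv + 1 − v),

where v, the peroxisomal share of cell volume, is roughly 0.0085. Select the highest f. Limited resolution and variable organelle volume make the values approximate, and adjacent residues affect targeting, so retest the winner on its intended cargo.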